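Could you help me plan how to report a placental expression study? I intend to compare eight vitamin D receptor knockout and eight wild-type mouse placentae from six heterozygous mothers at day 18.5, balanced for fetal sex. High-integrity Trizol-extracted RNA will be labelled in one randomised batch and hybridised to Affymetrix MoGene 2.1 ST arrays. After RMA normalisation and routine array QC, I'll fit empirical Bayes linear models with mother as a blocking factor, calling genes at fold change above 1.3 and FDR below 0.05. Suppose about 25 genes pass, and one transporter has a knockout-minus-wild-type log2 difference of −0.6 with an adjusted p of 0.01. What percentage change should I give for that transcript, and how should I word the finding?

Starting with the arithmetic, 2 to the power −0.6 is 0.66, so the knockout level is about 66% of wild type, or 34% lower. The figure of 52% would describe how much higher wild type is than knockout.

I wonder whether a 1.3-fold cutoff could admit noise or processing artefacts. However, this transcript differs about 1.5-fold and also passes a test that accounts for variability and multiple comparisons. An artefact would have to track genotype, which is unlikely with intact RNA, one randomised batch, balanced sexes and blocking by mother. I also consider the accuracy of the magnitude. RMA tends to compress differences, while selecting significant genes tends to inflate them. That makes the percentage approximate, but gives me no reason to doubt its direction.

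I would report 34% and write: "At day 18.5, placental mRNA for [transporter] was approximately 34% lower in Vdr knockouts than in wild types from heterozygous dams (microarray log2 difference −0.6, FDR-adjusted p = 0.01, n = 8 per genotype from six litters), making it one of about 25 differentially expressed genes." I would add the back-transformed confidence interval and keep the claim to transcript abundance, since protein and transport were not measured.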